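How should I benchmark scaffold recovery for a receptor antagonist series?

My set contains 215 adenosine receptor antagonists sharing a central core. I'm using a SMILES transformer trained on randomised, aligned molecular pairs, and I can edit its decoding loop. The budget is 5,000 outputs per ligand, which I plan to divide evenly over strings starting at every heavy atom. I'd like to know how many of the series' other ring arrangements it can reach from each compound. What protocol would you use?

Spend that budget on a string that begins with the shared core. Models trained this way appear to carry over the first tokens and rework the later ones, probably because aligned examples so often start identically. Every start in a side chain therefore risks conserving that side chain at the expense of the core, which all your target scaffolds need.

1. Write a SMARTS query for the core and confirm that it matches every antagonist.
2. Generate many atom permutations using RenumberAtoms. Rematch the query on each, then call MolToSmiles with canonical=False.
3. Read _smilesAtomOutputOrder and accept strings whose leading atoms are the core atoms. Take the most care here, since setting a core atom as the root still lets the writer exit early. If side branches are unavoidable, favour the earliest completion of the core.
4. Retain one accepted string per antagonist. Whether several would do better is unknown.
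5. Initialise your decoding loop with the opening core tokens. No retraining is involved. Make sure they include no substituent you want replaced and leave the desired substitution sites available. Skip this if you would welcome core edits.
6. Use multinomial sampling at temperature 1.2 and prune unfinished strings that can no longer be valid. Use all 5,000 outputs, because new scaffolds can keep arriving well into the thousands.
7. Reduce everything to Bemis–Murcko scaffolds. With K as the known set minus the input's own scaffold and G as its generated set, recall is |G ∩ K| / |K|. Average over antagonists and list pooled recovery as a separate figure.

Reordering may multiply sampled recall a few times relative to canonical input, with a modest extra benefit from the prefix. The evidence is slim, though, and the advantage over random roots is inferred. On a handful of ligands, try canonical, randomly rooted, core-first and prefix-forced runs with both sampling and beam search at your full budget. Look for increases in both intact cores and recall.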